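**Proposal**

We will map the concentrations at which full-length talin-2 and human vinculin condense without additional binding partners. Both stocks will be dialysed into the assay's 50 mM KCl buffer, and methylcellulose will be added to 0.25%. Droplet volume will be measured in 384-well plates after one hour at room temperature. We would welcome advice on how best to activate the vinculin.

**Review**

Most readers would worry about salt carried in with the proteins, but your dialysis takes care of that.

My concern is that activation means defeating a restraint, and restraints can come in pairs. Remove one, and its companion may preserve the outcome so well that the first appears to do nothing. Mouse nerves stripped of two lidocaine-responsive channels, for example, still secrete a signalling peptide at high doses, because an independent pathway takes over.

Vinculin has such a companion. The usual N773A/E775A mutant weakens one head–tail contact, and the other keeps it closed. Your map would be essentially blank, suggesting falsely that this pair needs an outside activator.

Please specify full-length vinculin with both contacts disrupted, by N773A/E775A in the head and K944Q/R945Q/K1061Q in the tail. That is sufficient to condense autoinhibited talin-2 in these conditions, whereas the isolated talin-binding domain is not. Begin with an equimolar series from 1 to 6 µM, premixing the stocks before dilution, and include wild-type vinculin as the negative control.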